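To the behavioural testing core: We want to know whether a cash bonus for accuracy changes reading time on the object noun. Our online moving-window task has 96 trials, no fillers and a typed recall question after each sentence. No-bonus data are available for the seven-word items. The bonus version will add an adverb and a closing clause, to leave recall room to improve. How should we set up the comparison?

Reply: The noun you will time stays the same, but the whole that it belongs to grows. People may pace each step of a task by how much of it there is, so an untouched step need not keep its old duration. Here the row of masks shows how much is coming, and readers might allow less time per word when the row is long, though that explanation is untested.

Set against your existing data, the bonus group would probably look fast even if money did nothing, and you would conclude that incentives make reading more efficient.

In this task, lengthening a sentence can cut reading times on its unchanged words by about a quarter, even when most of the addition follows them and recall is tested every time. Harder recall does not guarantee more careful reading. Please therefore budget for a new no-bonus group. We will assign participants randomly to bonus or no bonus, and give both groups the lengthened sentences, with the same 96 trials and the same mix of questions. We will then compare log reading times on the noun, with participants and items as random effects, leaving the seven-word data out of that comparison.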